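A virologist counting integrated viral reporters in T cells would naturally assume that a late count is as good as an early one. Yet copies per cell dwindle, probably because cells expressing viral genes are outgrown. A drug that both reduces integration and silences the reporter can therefore look ineffective a week later.

A yeast geneticist may similarly trust big colonies. When an editing plasmid carries the same promoter twice, however, these tend to be poorly edited, probably because recombination has relieved them of the costly editing machinery. In both cases, growth appears to hand the population to cells that escaped a burden.

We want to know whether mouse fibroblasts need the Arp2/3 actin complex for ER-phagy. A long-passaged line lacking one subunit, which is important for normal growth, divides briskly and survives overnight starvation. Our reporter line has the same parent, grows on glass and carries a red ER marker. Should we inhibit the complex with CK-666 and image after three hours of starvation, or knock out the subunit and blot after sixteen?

The case for the knockout depends on a costly alteration seen only after many divisions, during which any better-coping variant could spread. Like the big colonies, the brisk line may represent escapees. New knockouts would then fare worse, and their death could pass for blocked degradation. Unlike the colonies, though, the line could retain the intended change, so genotyping would not expose the problem.

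Prefer the inhibitor and early imaging, because an unexpectedly healthy stock warns of a sick remake. Fresh yeast end3Δ cells, also defective in actin function, die extensively during overnight rapamycin treatment, while a probably suppressed library strain survives. In fibroblasts this remains a suspicion, which comparing survival of old and new knockouts would settle. Titrate CK-666, confirm loss of lamellipodia, and score ER recruitment to autophagosomes at zero and three hours against vehicle. Check viability too, since prolonged inhibition may itself kill.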